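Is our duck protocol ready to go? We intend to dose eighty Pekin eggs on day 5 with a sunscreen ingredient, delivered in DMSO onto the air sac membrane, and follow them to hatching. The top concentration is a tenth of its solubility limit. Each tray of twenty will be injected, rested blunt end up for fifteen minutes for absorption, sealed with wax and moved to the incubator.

Precipitation in the dosing solution would be the usual concern, but you are comfortably below the solubility limit.

The rest period is what I would change. It holds a living thing still while a concentrated liquid soaks in at one spot. If gravity keeps the most vulnerable part at that spot, time allowed for absorption may also be time for injury.

In chickens at about this stage, standing for just a few minutes after air sac DMSO is reported to increase deaths, probably because the floating embryo sits directly under the solvent. The evidence is informal, and I can only suspect it for ducks, whose embryos also lie uppermost. If it holds, you would lose embryos in every group, and a modest effect on hatching could disappear among those losses.

Drop the rest and work egg by egg. With the wax already molten, inject, seal and lay each egg on its side within seconds, before starting another, and incubate it that way. Before committing all eighty, pilot uninjected eggs alongside two vehicle groups, one laid down immediately and one given your fifteen minutes. Candle over the following days, when any penalty for standing should appear as extra deaths in the rested group.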